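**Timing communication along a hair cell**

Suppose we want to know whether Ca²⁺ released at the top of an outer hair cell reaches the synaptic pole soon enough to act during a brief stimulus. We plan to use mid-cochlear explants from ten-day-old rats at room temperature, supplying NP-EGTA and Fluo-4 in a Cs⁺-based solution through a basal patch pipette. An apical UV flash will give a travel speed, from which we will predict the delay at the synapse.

The predicted delay is distance divided by speed, so it inherits any effect of the preparation on speed. In these cells, Ca²⁺ signals travel from apex to base about three times more slowly after whole-cell loading than in intact cells loaded with AM esters. The planned experiment would give roughly triple the delay, which could reverse the conclusion about synaptic timing.

Obtain the speed without a pipette. Dilute 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM freshly to 20 µM in DMEM with 250 µM sulfinpyrazone. Incubate for 40 min at 37°C, rinse three times in L-15 and image healthy cells immediately at 22–24°C. Flash the apex with a 355 nm spot about 5 µm wide, then plot ΔF/F₀ against axial position and time.

The large responses of intact cells probably saturate the dye, which could inflate speed. Weaken the flash when responses plateau, and report speed against amplitude if it changes. Then calculate the synaptic delay by dividing the distance from flash to base by the intact-cell speed.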